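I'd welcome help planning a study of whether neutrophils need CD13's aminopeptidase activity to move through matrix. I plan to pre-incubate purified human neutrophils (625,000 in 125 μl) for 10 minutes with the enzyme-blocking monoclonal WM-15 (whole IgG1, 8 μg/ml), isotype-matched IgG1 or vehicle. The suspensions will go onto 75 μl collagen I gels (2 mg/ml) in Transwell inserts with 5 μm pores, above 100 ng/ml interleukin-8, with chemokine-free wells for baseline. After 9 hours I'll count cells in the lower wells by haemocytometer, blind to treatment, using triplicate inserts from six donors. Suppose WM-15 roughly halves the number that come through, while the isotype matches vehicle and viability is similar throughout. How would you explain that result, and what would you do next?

The lower-well count reflects everything that allows a cell to enter the gel, cross it and pass a 5 μm pore. Similar viability argues against killing, and the isotype argues against nonspecific IgG effects. However, the isotype does not bind CD13, so it cannot control for cross-linking.

That matters because CD13 is also a signalling and adhesion molecule whose ligation can make myeloid cells stick together independently of catalysis. Bivalent WM-15 can cluster it, and the bound antibody can also engage neighbouring Fc receptors. At 5 million cells/ml, settling onto a small gel for hours, neutrophils have ample contact. Trapping about half in clumps would give the entire result even if the enzyme were irrelevant, and that is quite plausible here.

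The likeliest explanation is therefore antibody-induced aggregation or adhesion, and the result does not establish a need for aminopeptidase activity. The next step is to image the gel surface and depth for clumps and count singlets after antibody treatment. Migration should then be compared using WM-15 Fab, a non-inhibitory anti-CD13 antibody, and bestatin or amastatin, with enzyme inhibition measured for each. Reduced passage that tracks clumping, while Fab and inhibitors spare migration, would confirm the cross-linking explanation. Reduced passage with Fab and inhibitors, without clumps, would support a catalytic role.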